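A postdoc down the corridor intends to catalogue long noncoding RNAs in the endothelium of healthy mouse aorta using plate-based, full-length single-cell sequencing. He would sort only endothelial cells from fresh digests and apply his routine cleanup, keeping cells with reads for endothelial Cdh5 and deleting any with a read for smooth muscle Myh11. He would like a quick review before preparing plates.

Review: Hold off on that deletion. By targeted single-cell RT-PCR, fresh mouse aortic endothelium carries low Myh11 throughout. That isn't established for sequencing, but if it holds, his cleanup would erase the cells he wants.

He should also sequence smooth muscle from the same digest and compare Myh11 levels. If most candidates lack it, his rule stands. Cells overlapping muscle are ambiguous. If most are weakly positive and distinctly lower, he should cut between the groups, then require endothelial Gpr116 and Eltd1, with little or no expression of further genes marking his muscle cells.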